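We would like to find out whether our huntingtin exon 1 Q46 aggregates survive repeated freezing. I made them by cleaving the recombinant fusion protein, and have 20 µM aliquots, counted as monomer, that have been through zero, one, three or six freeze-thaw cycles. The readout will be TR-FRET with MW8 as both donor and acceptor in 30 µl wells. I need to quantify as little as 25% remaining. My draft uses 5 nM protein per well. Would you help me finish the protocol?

Raise the protein about a hundredfold, to 500 nM final. With this pair, TR-FRET begins to detect aggregates at around 40 nM and covers about two log units. At 5 nM, even the unfrozen aliquot would probably look like buffer, and you would learn nothing about freezing. Low nanomolar concentrations may feel safe from antigen excess, but they are too low for this unwashed format.

First, check your smallest expected value. A quarter of 500 nM is 125 nM, about three times the anticipated limit. Go somewhat higher if your calibration allows it.

Next, prepare the antibodies. The reference amounts are 1 ng MW8-terbium and 10 ng MW8-d2 per 6 µl, so each of your wells needs 5 ng and 50 ng, delivered in 15 µl.

Then calibrate with unfrozen material, because the 40 nM figure has limited support and can move with labeling, reader and aggregate structure. Run twofold dilutions from 4 µM to about 16 nM final, with replicate blanks. Take the concentration giving the blank mean plus three standard deviations as your limit, and select a point high in the proportional region. A reading near blank calls for more sample, whereas a reading that rises on dilution suggests a hook.

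For the experiment at 500 nM, resuspend each aliquot thoroughly and dilute it twentyfold in buffer with albumin and Tween-20. Add 15 µl to the antibody mix, leave it for one hour at room temperature and read at 665 and 615 nm. Run uncleaved fusion protein and cleaved Q16 alongside as specificity controls.

Finally, express each blank-subtracted 665/615 ratio as a fraction of the unfrozen value. If the frozen samples cannot be kept well above your limit, change to washed electrochemiluminescence. The same antibodies reach tens of picomolar there, and you should dilute below about 1 nM to keep unaggregated protein from contributing.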